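A bacterium too rare to register in a stool sample can appear once the cells are sorted with a fluorescent sugar-binding protein. Analysts who delete every species undetected before sorting therefore lose real binders. Their filter asks for abundance, which a binder needn't have, and its mistakes all fall on the rare.

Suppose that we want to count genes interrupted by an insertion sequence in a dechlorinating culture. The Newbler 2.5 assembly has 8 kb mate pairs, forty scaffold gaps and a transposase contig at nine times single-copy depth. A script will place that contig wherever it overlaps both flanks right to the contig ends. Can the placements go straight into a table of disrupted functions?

Here too, candidates must pass a fixed test before anyone examines them, and real ones that lack the tested property will vanish together. Agreement to the last base corresponds to detection before sorting. The vulnerable cases arise because this contig pools about nine copies, and its tip may continue into the flank of only one. Elsewhere, a true overlap stops short of the end. The table would then omit interrupted genes, understating the damage done by the element.

Unlike the bacteria, these rejects need editing as well as readmission, since the tip belongs elsewhere in the genome. Before tabulating, search the gap-facing 1,000 bases of each flank against all contigs with BLASTN. Start with identity above 95% and an E-value below 1e-10, over the aligned segment alone. Inspect the hits, and accept correctly oriented ones that extend into the gap despite a mismatching repeat tip. Trim that tip, keep the unique flank's sequence, and count each overlap once, because concatenation would duplicate it. Annotate the genes from these joins.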